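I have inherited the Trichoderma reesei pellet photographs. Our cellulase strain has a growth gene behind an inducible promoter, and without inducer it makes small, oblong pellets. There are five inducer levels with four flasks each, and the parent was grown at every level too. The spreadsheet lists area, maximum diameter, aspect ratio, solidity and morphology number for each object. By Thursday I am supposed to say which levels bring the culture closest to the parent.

Before sorting anything, I need five separate plots against inducer level: diameter (D), area (A), aspect ratio (AR), solidity (S) and morphology number (MN), each showing flask summaries beside the matching parent.

Sorting on the last column could hide the recovery I am looking for. MN = 2√A × S / (√π × D × AR), which is about (S/AR)^1.5 for oval pellets, so size drops out. Stunted hyphae make a fairly smooth surface. If normal ones return in tufts, solidity (area over convex hull area) falls just as the pellet rounds up. Take a tenth off both S and AR, and MN stays put. Solidity alone could even put the levels in reverse order, and a combined distance containing it would carry that bias.

After the plots, my jobs are these:

1. I will look at outlined images to set area cutoffs for debris, loose mycelium and pellets, excluding mats. Then I can calculate 100 × pellet area / total fungal area, so dispersed growth is accounted for.
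2. I will subtract the matched parent's value from each measurement and compare adjacent levels. Intervals will rest on four flasks, however many pellets were photographed.
3. Where the plots disagree, I will put pellet edges under the microscope. Healthy outgrowth, damage and a badly drawn outline can all lower solidity, and I must see which I have before calling a level worse.
4. I will order the levels by their gaps in diameter, AR and pelleted percentage. Area mostly repeats diameter, and solidity only counts if the images show it following recovery. Ties, conflicts and lingering elongation go in the report.
5. I will check that order against hyphal length and length per branch in young hyphae on agar.

The tuft explanation comes from limited visual evidence in Aspergillus niger, so step 3 is also my test of whether it applies to Trichoderma.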